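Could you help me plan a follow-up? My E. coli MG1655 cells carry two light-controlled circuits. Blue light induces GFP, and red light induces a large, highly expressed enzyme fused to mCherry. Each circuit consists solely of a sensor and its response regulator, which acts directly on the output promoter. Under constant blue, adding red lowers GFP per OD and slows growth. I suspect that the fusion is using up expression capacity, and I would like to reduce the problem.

Your reading is the sensible one. I would look for a hidden repressor effect if either circuit contained a λ cI inverter, since cI is highest when that circuit's output is off and can depress its neighbor. Your regulators act directly, so there is no such pool of cI. Lower GFP and slower growth during heavy expression fit ordinary burden.

1. Hold blue constant and run a red dose series, including zero, in biological replicates. Record growth rate and both background-corrected signals per OD at a comparable growth stage.

2. Plot GFP and growth rate against mCherry. With burden, both should decline as the fusion accumulates.

3. Apply the same lights to a strain that keeps both sensors but lacks the fusion gene. If red no longer lowers GFP, making the fusion accounts for the loss.

4. Reduce the red dose or weaken the fusion's ribosome binding site. Choose the lowest expression that supplies enough enzyme, then recalibrate GFP at that setting.

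You can go ahead with these without redesigning either switch.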